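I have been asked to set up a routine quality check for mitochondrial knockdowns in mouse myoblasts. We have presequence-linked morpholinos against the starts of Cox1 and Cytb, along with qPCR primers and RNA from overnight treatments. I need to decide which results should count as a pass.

Most people would first require unchanged RNA, since morpholinos do not cleave. That could reject a working reagent. In human cultures, a COX1 blocker can quickly remove much of its mRNA, unlike internal-site binding or treatment of isolated mitochondria. Lost translation may explain this, although ribosome inhibitors give unexplained rises, falls or no change across labs. I cannot assume that mouse cells, or Cytb, will follow suit. I will measure each transcript against nuclear and untargeted mitochondrial references, and pass reagents when labeling under emetine shows selectively reduced synthesis.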